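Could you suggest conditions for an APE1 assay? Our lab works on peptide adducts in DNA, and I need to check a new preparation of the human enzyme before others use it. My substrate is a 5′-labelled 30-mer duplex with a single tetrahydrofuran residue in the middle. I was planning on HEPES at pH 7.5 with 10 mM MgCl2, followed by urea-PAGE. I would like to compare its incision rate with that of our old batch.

Your lesion is tetrahydrofuran, a stable abasic analogue that APE1 cuts readily in the buffer you propose. High magnesium becomes a problem when the site carries a peptide-thiazolidine, which needs low magnesium and a longer incubation for appreciable cleavage. Tetrahydrofuran has no aldehyde with which to form that adduct, so go ahead with the standard assay.

Use 20 mM HEPES-NaOH pH 7.5, 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. For each 10 µl reaction, anneal 60 fmol of labelled strand with 200 fmol of complement. Start near 0.1 nM enzyme at 30°C and take several samples during the first ten minutes. If the earliest sample is already mostly cleaved, dilute the enzyme further.

Run both batches on the same day, with an enzyme-free reaction and an undamaged duplex. Separate the samples on a 20% urea gel, calculate product as a fraction of total lane signal, and compare the initial slopes at equal protein concentration. Your 5′ label is sufficient. If the new batch cuts poorly while the old one works, suspect its concentration or active fraction.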